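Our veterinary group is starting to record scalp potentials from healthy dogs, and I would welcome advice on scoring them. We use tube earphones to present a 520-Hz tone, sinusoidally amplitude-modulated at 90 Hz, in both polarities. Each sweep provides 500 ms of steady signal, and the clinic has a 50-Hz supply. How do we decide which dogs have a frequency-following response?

Give each dog three targets: the 520-Hz carrier and its sidebands at 430 and 610 Hz. All are in the sound, and none lies on a mains harmonic. Healthy humans sometimes have a measurable response only at a sideband, so checking 520 Hz alone could overlook responding dogs too. The human evidence is limited, and you will need repeat sessions to learn how well it carries over.

Subtract one polarity's time-domain average from the other's and compute an unpadded 500-ms spectrum. Express each target's power relative to the mean of 20 adjacent bins, passing over mains harmonics and other response frequencies. A dog has a response if any ratio is greater than 4.54, the F(2, 40) threshold for 0.05/3 under locally flat noise. Keep the 90-Hz envelope result separate.

Estimate chance detections by applying that same rule to a matching number of silent sweeps. Include a clamped-tube run, since earphone artifact also carries sidebands. Note which frequencies passed, and reserve "not detected" for dogs that fail all three, after reviewing noise and sweep counts. That label does not mean a dog is deaf.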